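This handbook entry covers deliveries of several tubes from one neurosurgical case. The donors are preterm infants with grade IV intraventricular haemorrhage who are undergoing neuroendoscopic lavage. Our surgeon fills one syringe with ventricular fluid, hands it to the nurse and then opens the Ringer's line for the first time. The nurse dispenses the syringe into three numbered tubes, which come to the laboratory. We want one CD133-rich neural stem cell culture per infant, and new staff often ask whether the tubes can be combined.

1. Read the collection record. Combining containers is a concern when some hold irrigation outflow, which produces cultures with a much smaller CD133-positive share than undiluted cerebrospinal fluid does. Our three tubes come from one syringe filled before the Ringer's line opened, so they hold the same material.
2. Pool all three as usual. Keeping only tube 1 would waste good cells without improving purity.
3. Centrifuge promptly at 370 × g for 10 minutes to recover the cells. Leave the erythrocytes in, because cultures establish despite them.
4. Resuspend in complete neural stem cell medium containing 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin to support expansion. Plate on poly-L-ornithine/laminin for attachment.
5. Replace the medium at 24–48 hours, and look for small aggregates as an early sign that the culture is establishing.
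6. Measure CD133 by flow cytometry at passage 3, since infants differ considerably. A value around 60% is typical.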